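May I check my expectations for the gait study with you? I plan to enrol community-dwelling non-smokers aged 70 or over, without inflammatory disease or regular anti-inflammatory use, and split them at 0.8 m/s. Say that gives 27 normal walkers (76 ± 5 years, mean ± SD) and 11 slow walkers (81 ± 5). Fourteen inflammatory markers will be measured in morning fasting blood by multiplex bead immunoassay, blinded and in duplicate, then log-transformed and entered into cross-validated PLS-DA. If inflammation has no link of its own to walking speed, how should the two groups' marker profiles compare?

A bead immunoassay responds to the concentration of each marker in blood, whatever caused it. If inflammation has no link of its own to gait, a systematic difference would have to come from something else that differs between the groups. Smoking, inflammatory disease, medication and sampling time are largely dealt with by the design, leaving the five-year age gap as the obvious candidate.

Markers such as IL-6 and TNF-α do rise with age, but slowly compared with the variation between people. As a rough estimate, an age-sensitive marker might rise 10–20% over five years, while individuals commonly differ from the average by nearly twofold. On the log scale, that is a shift of about 0.15–0.3 standard deviations, and many markers will move less. With 27 and 11 participants, the standard error of a group difference is about 0.36 standard deviations, so a shift of around 0.7 is needed even to reach nominal significance. Age would have to act several times more strongly than expected to separate the groups reliably. PLS-DA can combine small shifts, but correlated markers carry overlapping information, and eleven slow walkers offer little from which to learn so weak a pattern.

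The model can also create apparent separation, since it chooses its axes using the group labels. The fitted score plot may therefore look somewhat divided even with pure noise. The planned cross-validation addresses this, bearing in mind that calling everyone a normal walker already gives 71% accuracy.

The two profiles should therefore overlap broadly, perhaps with slightly higher values for a few age-sensitive markers in the slow walkers. Expect a Q² near or below zero, balanced accuracy near 50% and an unremarkable permutation test. Adjusting for age is a reasonable secondary check, but this age gap alone is unlikely to produce a strong, validated separation.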